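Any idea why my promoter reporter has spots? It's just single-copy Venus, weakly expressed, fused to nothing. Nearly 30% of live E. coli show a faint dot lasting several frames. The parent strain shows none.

Weakly expressed Venus can give faint, apparently immobile dots on its own, possibly because single molecules briefly stick or pause while the rest blur out. The blank parent shows that the signal depends on Venus, but the dots needn't mean anything about your promoter. They don't appear on every setup and their cause is uncertain, so check yours.

Look at a few intensity traces. Similar brightness and one-step bleaching indicate single molecules. Brighter dots that fade in several steps suggest clusters, in which case try monomeric Venus (A206K) or mNeonGreen. If the dots vanish with a slightly stricter threshold, they may just be noise on the diffuse signal.

For promoter activity, measure mean fluorescence per cell, subtract the parent's background, and ignore the dots. Keep this strain, too, as it's a useful negative control for Venus fusions with the same promoter and similar brightness. Their faint foci suggest binding only if they clearly exceed this background.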